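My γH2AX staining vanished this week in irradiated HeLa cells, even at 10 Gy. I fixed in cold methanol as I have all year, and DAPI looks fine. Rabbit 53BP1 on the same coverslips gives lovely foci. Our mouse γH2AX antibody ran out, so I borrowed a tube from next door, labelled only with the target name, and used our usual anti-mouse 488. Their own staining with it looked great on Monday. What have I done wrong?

My bet is that the borrowed antibody was raised in rabbit, so your anti-mouse 488 can't see it. Rabbit γH2AX antibodies are common, and it would work perfectly next door with their secondary. Your good 53BP1 foci suggest that the irradiation and cells are fine.

The quickest check is to ask which secondary they used on Monday, along with their dilution and fixation.

- If it is rabbit, stain a spare irradiated coverslip with it alone, using anti-rabbit secondary. For double staining, get more of your mouse antibody (clone JBW301 is the standard) or use a 53BP1 antibody from another species.
- If it is mouse, you may have overdiluted it, especially if the tube was already a working dilution. Match their concentration, and if they use formaldehyde, try 4% for 10 minutes followed by 0.2% Triton for 10 minutes.
- If that fails, test your anti-mouse 488 with a reliable mouse primary such as tubulin, and replace it if that is blank too. Check also whether it is subclass specific, as it could miss a different mouse clone.

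For the repeat, fix 30 to 60 minutes after 2 Gy, which gives more countable foci, and include an unirradiated control.

If the antibody is rabbit, don't quantify this week's 53BP1, because your anti-rabbit secondary will have put both proteins in that channel.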